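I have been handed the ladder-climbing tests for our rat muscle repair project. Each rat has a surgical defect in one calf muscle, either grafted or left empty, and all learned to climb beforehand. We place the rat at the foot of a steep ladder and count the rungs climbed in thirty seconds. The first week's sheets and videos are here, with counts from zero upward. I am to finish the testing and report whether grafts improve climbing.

A count is produced only when a rat both can climb and chooses to. One that sits still gets the same zero as one that pulls and slips. Pooling them would add noise and dilute any graft effect, while deleting every zero would discard my weakest rats.

I therefore need a separate column for attempts, with rules written before I see group labels. The forelimbs are intact, so trying will mean grasping a rung and pulling upward. I will judge that blind, before counting, and recode the existing videos likewise.

A rat that tries and gets nowhere keeps its zero. One that makes no effort gets a rest, up to two retries, and checks for pain, illness and cage-lid grip. Persistent refusal leaves the count blank.

I will average attempted trials, treat sessions without any as missing, and tabulate refusals by group and week. Since weaker rats might refuse more, I will also analyse refusals as zeros and report whether the answer changes. My criterion is untested, so a blinded colleague should score the videos too.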